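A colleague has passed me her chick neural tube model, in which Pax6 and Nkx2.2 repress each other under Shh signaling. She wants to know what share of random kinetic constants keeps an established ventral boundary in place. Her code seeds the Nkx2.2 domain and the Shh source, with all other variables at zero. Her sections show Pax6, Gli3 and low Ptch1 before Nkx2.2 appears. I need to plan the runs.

What is in this tissue at time zero? Her sections say Pax6 and the Gli machinery are, yet the code makes cells build them from nothing. During that delay Nkx2.2 could spread, repress Pax6 and stay on. I would be counting constants that can hold a boundary as failures.

I'll extract the equations for those early transcripts and proteins, including Gli repressor, and set Shh and Nkx2.2 to zero. For each set of constants separately, I'll solve for vanishing derivatives with a root finder, trying several guesses. That avoids trusting an integration that might never settle.

Cells outside the Nkx2.2 domain will start at those values. Inside it, whatever Nkx2.2 shuts off stays at zero. Anything whose induction she wants to test must be left out of this calculation.

In a fly segmentation model this choice can matter severalfold, but I don't know that it will here. I'll report both starts on matching draws, and tell her that the resting background is an approximation that also gives the model an easier job.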